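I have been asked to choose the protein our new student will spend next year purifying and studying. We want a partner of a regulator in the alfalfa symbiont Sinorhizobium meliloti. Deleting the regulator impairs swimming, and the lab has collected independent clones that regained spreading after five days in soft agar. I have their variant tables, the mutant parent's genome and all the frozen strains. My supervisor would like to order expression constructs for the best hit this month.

Ordering constructs for the most frequently mutated gene could commit the student to a protein unrelated to our regulator. Five days at a moving edge selects for better spreading in general as well as for repair of the defect, and a clone can acquire both. A motor gene could be hit in every isolate while the informative mutations appear once each across a pathway. A tiny probability of chance recurrence would tell me only that the gene was selected.

The order therefore has to wait for selected wild type. I will start independent wild-type colonies beside the mutant, using the original medium, temperature, lighting and five-day incubation. I will purify their edges in the same way, even without visible flares, and sequence at least two isolates plus their unselected parent.

Next I will subtract each parent's variants from its descendants, making sure our tables include large deletions. Any gene changed in both backgrounds, even at different positions, becomes a probable assay adaptation and drops down my shopping list.

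I will sort what remains by operon and pathway, keeping single hits. The student's protein should come from a pathway on which independent escapers converge, in a direction that counters the deletion. If losing the regulator overactivates a response, I expect broken activators.

Absence from two controls is weak reassurance. The chance of missing a gene mutated in a fraction f of wild-type lineages is (1 − f)^n for n controls, or one in four here if f is a half. Sequencing a doubtful gene in more edge isolates is cheap.

Support for this approach is limited, and I do not know how often the problem arises in rhizobia. Before committing, I will test whether escapers reverse the underlying defect, rebuild candidate and shared mutations separately and together in the unselected mutant, and move the shared mutation into wild type. Scoring early, before new suppressors arise, will show what each contributes. Then I can recommend a protein.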